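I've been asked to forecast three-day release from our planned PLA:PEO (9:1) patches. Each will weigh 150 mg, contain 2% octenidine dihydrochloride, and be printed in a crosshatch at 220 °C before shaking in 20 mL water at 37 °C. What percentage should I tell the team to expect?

It is tempting to reason from a soluble salt to generous release. But I'd be using a property from before fabrication to predict behaviour after it. Heat can change an ingredient's form, and however open the matrix, a liquid only carries away what it can dissolve.

For octenidine the direction is known: this temperature can leave it active but poorly water-soluble, possibly through HCl loss. My forecast is below 1%, which the team could easily misread as a failed formulation.

I'll propose building the test around the heated drug, starting with 2 wt% Tween 20, where release may be nearly complete by day three. First I'll give powder the extrusion heating plus five minutes at 220 °C and measure its solubility there at 37 °C. With 3 mg per patch, a threefold margin in 20 mL needs 0.45 mg/mL. Anything lower means a larger volume of Tween solution.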